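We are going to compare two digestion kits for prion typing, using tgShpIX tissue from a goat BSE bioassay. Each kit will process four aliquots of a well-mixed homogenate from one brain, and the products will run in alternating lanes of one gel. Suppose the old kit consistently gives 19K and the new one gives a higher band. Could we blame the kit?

Best answer: Gel-to-gel variation would be most people's first thought, but alternating lanes on one gel removes it.

An unexpected size does recall the way identifying signs can change with their host. Genuine goat BSE gives 21K in some tgShpIX mice, though not in tg501 mice with identical prion protein. That is why strain calls need relative transmission efficiency across hosts alongside individual blots.

For that effect to separate your two sets of lanes, though, they would have to come from different recipients. Yours all come from one brain, so whatever that mouse contributed is present equally in both. You could attribute the shift to sample processing. Report it as a difference between kits, and troubleshoot the new kit's digestion conditions in the ordinary way.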